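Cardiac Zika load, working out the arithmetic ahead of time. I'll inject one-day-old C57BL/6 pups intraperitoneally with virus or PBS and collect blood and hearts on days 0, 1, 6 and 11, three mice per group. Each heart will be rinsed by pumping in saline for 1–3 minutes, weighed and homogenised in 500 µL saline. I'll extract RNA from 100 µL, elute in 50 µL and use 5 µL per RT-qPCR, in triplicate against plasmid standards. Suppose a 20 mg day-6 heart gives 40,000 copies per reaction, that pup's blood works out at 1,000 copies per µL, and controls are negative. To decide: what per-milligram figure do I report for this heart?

This pup has viral RNA in its blood, and rinsing never clears a heart completely, so I need to compare possible carryover with the total signal.

Each reaction uses 5 of the 50 µL of eluate, and the extraction uses 100 of roughly 500 µL of homogenate, giving a factor of 10 × 5 = 50. The heart therefore contains 40,000 × 50 = 2 × 10⁶ copies, or 100,000 per mg.

A rinsed 20 mg heart might retain roughly 1–2 µL of blood, contributing 1,000–2,000 copies, or about 0.1% of the total. Even if its whole volume, about 20 µL, were blood, that would supply only 1%. Explaining the signal would take 2 mL, more than the entire pup's blood volume. Residual blood is negligible and needs no subtraction.

I'll report 1.0 × 10⁵ Zika RNA copies per mg of heart (5.0 log₁₀ copies/mg), based on the plasmid standards, as this animal's value in the day-6 group.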